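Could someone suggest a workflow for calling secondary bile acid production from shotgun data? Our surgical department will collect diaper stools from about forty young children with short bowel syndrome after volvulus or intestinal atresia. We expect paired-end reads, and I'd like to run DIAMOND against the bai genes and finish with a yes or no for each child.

**Best answer:** Your hits will arise when short DNA reads are translated and matched to similar stretches of reference proteins, with each gene collecting reads separately. In children with short bowel syndrome, such searches report baiA, baiB, baiCD, baiF and baiH almost universally, even where secondary bile acids are barely present. Saying yes for baiCD, for any gene or for most genes will therefore mislabel non-producers. Detection of baiE, baiG and baiI is confined to their stools with abundant product.

I would proceed like this.

1. Build a varied database, because many carriers have Bai proteins unlike the familiar ones. Cover Eubacterium sp. c-25, Dorea sp. AM58-8, uncultured Oscillospiraceae (CAG:103 and UBA11811) and Clostridium scindens.
2. With those included, filter at 80% identity. Resist gaining sensitivity by simply relaxing the filter, which can bring in baiE-like genes from outside complete operons.
3. Keep one result per gene per stool.
4. Send a subset, including non-producers, for fecal bile acid measurement, and see which genes distinguish high from low. This step matters most, because it tells you whether a yes means anything.
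5. If the five common genes are present either way, try baiE as the deciding gene. Take baiG and baiI as extra evidence. Gene sets vary between carriers, so their absence should not turn a yes into a no.
6. Where baiE is missing, extract the reads assigned to the five and search a broad protein database that includes your references. Top hits to different enzymes in bacteria without the pathway point to cross-matching. Sparse but close hits to real carriers suggest too little depth to find baiE.

Check that baiE agrees with the bile acids in your subset, and if it does, use it to fill in your yes-or-no column.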